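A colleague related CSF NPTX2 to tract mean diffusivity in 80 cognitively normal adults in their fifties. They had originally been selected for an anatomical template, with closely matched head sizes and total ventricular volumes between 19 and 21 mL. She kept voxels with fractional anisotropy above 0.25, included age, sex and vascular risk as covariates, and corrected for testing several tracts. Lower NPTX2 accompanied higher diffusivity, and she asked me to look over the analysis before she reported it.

Differences in ventricular size can move CSF protein levels and measured diffusivity in opposite directions. People with larger ventricles may have more dilute protein and more fluid mixed into their white matter voxels. In a typical older cohort, where volumes differ severalfold, this can yield a negative slope despite an anisotropy threshold. There, each protein's model should be refitted with ventricular volume adjusted for head size.

Her participants, however, all have ventricles of about 20 mL in heads of similar size. Something that barely varies between people cannot account for their differences in both protein and diffusivity. A ventricular covariate would have practically nothing to remove, so I did not request one.

Her analysis is appropriate as it stands. I told her to report the NPTX2 coefficient for every tract, with its confidence interval and corrected p-value, and to describe how the sample was selected. She can conclude that lower NPTX2 is associated with higher white matter diffusivity in this group, with the ordinary caution that cross-sectional data do not establish cause.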